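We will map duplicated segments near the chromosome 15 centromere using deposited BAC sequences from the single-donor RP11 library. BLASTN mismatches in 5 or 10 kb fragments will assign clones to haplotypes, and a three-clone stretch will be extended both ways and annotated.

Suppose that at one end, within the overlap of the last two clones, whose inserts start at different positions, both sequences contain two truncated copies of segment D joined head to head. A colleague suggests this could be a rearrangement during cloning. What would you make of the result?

Your colleague's concern has a basis, since repeats can rearrange in E. coli. However, BACs are kept at low copy number in recombination-deficient hosts, and unstable inverted repeats tend to be deleted. More decisively, different insert starts mean your two clones came from separate cloning events. An artefact would have to create the same junction, with the same truncations, twice. That is very unlikely, whereas truncated, inverted duplications are common near centromeres.

The other question is placement. Overlap mapping assumes that near-identical sequence comes from one locus, which can fail in recently duplicated DNA. Your clones could represent two paralogues, but these would have to match at identical or allelic levels throughout the overlap, which your fragment comparisons will assess. Even then, the junction would exist in the donor's genome.

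I would accept the head-to-head arrangement as real and annotate it, noting that two independent clones support it and checking that their breakpoints match at the base level. If both belong to one haplotype, it is established for that homologue only, and says nothing yet about the other homologue or its frequency in the population.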